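Clustering neural responses is meant to reveal how many features of a task the brain represents. You group similar responses and find the list of features that best matches the groups. But features that vary together probably fuse their groups, and the winning list tends to be too short.

Synaptic physiologists want a number too: how many transmitter packets does one impulse release? They divide its effect by that of a spontaneous event. In overactive fly synapses, those events probably contain several packets, so the answer comes out low. Both methods, for different reasons, mistake a bundle for its smallest part.

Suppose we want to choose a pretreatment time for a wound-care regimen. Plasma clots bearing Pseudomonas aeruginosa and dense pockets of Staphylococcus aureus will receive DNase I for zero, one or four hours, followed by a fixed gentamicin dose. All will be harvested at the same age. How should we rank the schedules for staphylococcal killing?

The variable we are adjusting could itself undo bundles, and the more they come apart, the more of their members get counted. On agar, an aggregate stands where the fused group or spontaneous event stood: many cells, one colony. DNase probably separates aggregates that ordinary homogenization cannot. If longer exposure separates more, our best schedule might rank last.

A schedule with equal or higher counts therefore cannot simply be written off. Give every exposure time its own enzyme-only and vehicle controls, and compare clumping in all the homogenates. Physiologists must arrange for packets to emerge singly, whereas we can try separating ours afterwards. If clumping varies, remove the gentamicin and briefly digest half of every sample with enzyme, including the zero-hour samples. Establish that this leaves dispersed cells unharmed and that further digestion adds no colonies. Verify that particle sizes are alike, and then rank the schedules.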